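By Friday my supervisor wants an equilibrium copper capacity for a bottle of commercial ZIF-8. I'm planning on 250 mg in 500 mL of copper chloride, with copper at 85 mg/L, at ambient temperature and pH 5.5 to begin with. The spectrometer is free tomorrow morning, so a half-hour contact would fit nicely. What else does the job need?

A rushed half-hour figure could count copper that the powder won't keep. Under these conditions ZIF-8 can load quickly and then shed part of that load, leaving the early figure about 20–30% above equilibrium. Repeating the same time point wouldn't expose that. Perhaps loosely held copper leaves as the framework transforms, but the cause is unsettled. Other labs' results are mixed too, so I have to see what this bottle does.

I'll start today with three flasks and a powder-free control. At 10, 20, 30, 75 and 120 minutes, and again at 24 hours, I'll log pH and filter a small aliquot at once. An upturn in copper larger than my replicate spread calls for finer filtration of a late aliquot. If the upturn stays, I'll conclude there is release. Diffraction can't decide this, because a solid can change phase and keep its copper.

Once the concentration settles, capacity in mg/g is (85 − settled mg/L) × 0.500/0.250. If it's still drifting on Friday, I'll give my supervisor the uptake with its contact time and keep the flasks running.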